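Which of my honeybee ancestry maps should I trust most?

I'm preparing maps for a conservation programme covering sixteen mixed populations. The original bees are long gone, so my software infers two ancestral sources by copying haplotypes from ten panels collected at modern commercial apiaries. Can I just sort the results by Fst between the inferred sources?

Your commercial panels are stand-ins for the ancestors. If each is similarly related to both sources, even high source Fst can leave ancestry unresolved.

Sort by panel contrast, Rst, instead. Reconstruct the sources from their most probable segments, skipping fits with almost no minor ancestry. For every panel, calculate Weir–Cockerham Fst to each source, giving u and v. Average (u − v)² / [0.5(u + v)] across panels.

Low values flag potentially overconfident maps. The link with accuracy is modest and not widely tested, so check it using simulated bee mixtures whose true sources are withheld.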